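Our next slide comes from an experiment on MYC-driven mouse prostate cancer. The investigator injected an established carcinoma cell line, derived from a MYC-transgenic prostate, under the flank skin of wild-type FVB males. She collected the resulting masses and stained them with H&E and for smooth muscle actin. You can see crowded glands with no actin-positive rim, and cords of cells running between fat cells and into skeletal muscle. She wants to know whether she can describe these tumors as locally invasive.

Ordinarily we would read unsheathed, irregular glands as invasive, and in the prostate of a MYC-transgenic mouse that habit overcounts cancer. There, cribriform precursors can lose almost all their smooth muscle while they still have basal cells and remain inside the original gland. You would need infiltration together with complete loss of keratin 5 or p63 staining to be certain. You would also watch for buds leaving those precursors with nuclei blander than those of intraepithelial neoplasia.

But consider where this tissue grew. She put carcinoma cells under the skin. The flank has no native prostate ducts, so there is no in situ prostate lesion here to mistake for cancer. A basal stain would have no such ambiguity to resolve.

So we read the H&E in the ordinary way. Follow the edge of each mass, distinguish a smooth pushing border from cords that penetrate host tissue, and record which tissues are entered. These cords run through fat and into skeletal muscle. She can report local invasion from the slides she already has.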